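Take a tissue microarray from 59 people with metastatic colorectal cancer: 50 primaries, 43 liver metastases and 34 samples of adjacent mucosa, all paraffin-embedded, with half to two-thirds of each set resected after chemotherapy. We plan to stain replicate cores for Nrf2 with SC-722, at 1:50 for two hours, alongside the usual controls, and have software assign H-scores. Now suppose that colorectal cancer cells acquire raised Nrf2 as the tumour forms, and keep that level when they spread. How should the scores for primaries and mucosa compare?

Let's ask what separates a primary from its mucosal comparator apart from malignancy. Chemotherapy is one candidate, since oxidative stress can stabilise Nrf2. However, similar proportions of both sets were exposed, and matched samples share a treatment history. The effect needn't cancel exactly, because tumour and mucosa may respond differently. Still, surgery usually follows the last dose by weeks, whereas Nrf2 turns over rapidly once stress subsides. To erase the supposed tumour increase, treatment would have to leave a large, lasting rise preferentially in mucosa. That seems unlikely, and the untreated third to half of the samples gives us a check.

The tissues also differ in composition. Mucosa contains mucin-filled goblet cells and lamina propria, while tumours contain variable stroma and necrosis. Scoring whole cores could distort the gap, but having the software score viable epithelium, using the same cellular compartment and thresholds throughout, should leave only a modest error.

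Then we have the antibody. A polyclonal Nrf2 reagent can bind other proteins, and omitting the primary antibody wouldn't reveal that. Shared background would mainly compress the difference. To reverse it, off-target staining would need to favour mucosa strongly, which we have no particular reason to expect. Nrf2-depleted and Nrf2-induced cell pellets would help confirm specificity, but we are already assuming a real increase here.

We should therefore expect primaries to have higher H-scores than adjacent mucosa, with some overlap between individuals. The premise doesn't tell us the size of the gap, and H-scores aren't proportional to protein concentration. We would average replicate cores and compare within patients wherever both tissues are available. If the level is retained during spread, liver metastases should score about the same as primaries, also above mucosa, and should tend to track their matched primaries.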